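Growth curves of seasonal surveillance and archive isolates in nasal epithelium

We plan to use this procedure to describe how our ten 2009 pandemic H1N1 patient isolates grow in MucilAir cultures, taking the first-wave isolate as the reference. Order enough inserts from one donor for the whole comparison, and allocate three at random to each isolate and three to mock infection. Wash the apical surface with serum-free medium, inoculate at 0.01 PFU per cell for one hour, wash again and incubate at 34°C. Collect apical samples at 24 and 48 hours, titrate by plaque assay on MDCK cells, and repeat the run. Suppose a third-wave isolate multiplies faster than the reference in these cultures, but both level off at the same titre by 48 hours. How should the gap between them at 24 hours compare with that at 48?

If this comparison misled me while the mocks stayed clean and the repeat agreed, I would first suspect the plaque assay, because it sets both the dose and the readout. Pandemic H1N1 isolates can differ in how well they plaque on MDCK cells. One that plaques poorly would go in at a higher true dose and then be undercounted coming out. During exponential growth, however, those two errors largely cancel, provided plaquing efficiency stays similar after growth in the epithelium. At the plateau, the undercount would remain as an offset. To erase or reverse the pattern, that offset would have to rival the early growth difference, and nothing here suggests such a mismatch between these closely related isolates.

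I also wonder whether both viruses could have levelled off before the first sample, hiding a real difference. Starting at 0.01 PFU per cell, only about one cell in a hundred is infected at most. With cycles of roughly six to ten hours, and mucus and the 34°C incubation limiting spread, I would expect at least the slower reference to be still climbing at 24 hours. The faster isolate might be nearing its ceiling, which would narrow the gap without removing it.

I therefore expect the gap to be larger at 24 hours, with the third-wave isolate ahead, and to shrink to about zero, within assay scatter, at 48 hours. The 24-hour titres carry the evidence of faster growth, while the matching 48-hour titres reflect a shared ceiling.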